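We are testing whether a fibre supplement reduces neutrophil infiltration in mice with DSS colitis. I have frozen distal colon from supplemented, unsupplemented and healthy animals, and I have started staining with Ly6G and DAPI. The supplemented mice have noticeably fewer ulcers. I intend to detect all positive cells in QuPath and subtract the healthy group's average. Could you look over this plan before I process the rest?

That plan could make a protective supplement look harmful. The absorptive lining of the distal mouse colon is itself Ly6G-positive, so animals with fewer ulcers retain more positive cells. Subtracting a healthy average fails because each group has a different amount of lining left.

Switch to neutrophil elastase with EpCAM and DAPI. Have QuPath label epithelium first, and call a cell a neutrophil only when it has elastase and lacks EpCAM. Review some calls for ring-shaped or segmented nuclei, and handle crypt abscesses and intraepithelial neutrophils by hand.

Before the full batch, run normal proximal, normal distal and DSS tissue, keeping Ly6G in a spare channel. The size of the imaging error has not been measured, and this will show how much epithelium your antibody picks up. The new classifier should find hardly any neutrophils in normal distal colon.

Take every section equally far from the anus, and report each animal's neutrophils per millimetre of muscularis mucosae so that oedema does not dilute the result.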